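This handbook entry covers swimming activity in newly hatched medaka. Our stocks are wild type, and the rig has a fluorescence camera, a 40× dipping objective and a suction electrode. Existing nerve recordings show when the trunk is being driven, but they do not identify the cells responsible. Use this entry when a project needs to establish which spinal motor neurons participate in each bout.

This procedure rests on limited evidence from larval zebrafish, where roughly four in five local motor neurons load. Validate it in medaka first.

1. Dissolve 50 µg Calcium Green-1 AM in 20 µL Pluronic F-127:DMSO (1:4), then dilute 1:50 in Ringer's. Pluronic helps disperse the dye.
2. Anesthetize the fish and skin both sides of the midbody. **Leave the muscle intact.** Its motor axons are the likely entry route, so digging for nerves risks losing uptake, and uncovering the cord risks staining interneurons.
3. Apply dye for **a full hour** in darkness, because shorter exposure may leave somata faint. Wash thoroughly.
4. Paralyze with 0.1 mM α-bungarotoxin to prevent movement, and rinse out the anesthetic to restore activity.
5. Image at about 20 Hz alongside a nerve recording, so transients can be matched to bouts.
6. To validate, load Rhod-2 AM identically into borrowed medaka with GFP-labeled motor neurons, since red dye separates from GFP. Count GFP cells containing dye and dyed cells lacking GFP. Position and swim timing alone cannot prove identity.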